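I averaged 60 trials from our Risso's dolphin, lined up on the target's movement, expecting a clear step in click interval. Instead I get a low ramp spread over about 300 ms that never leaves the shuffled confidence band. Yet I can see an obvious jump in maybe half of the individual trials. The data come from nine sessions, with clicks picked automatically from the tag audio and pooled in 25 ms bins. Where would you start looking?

I'd start with latency jitter, since sharp steps at different times average into a ramp, and nonresponding trials halve its height. Plot every trial as a row of a heat map, normalised to its own baseline and sorted by jump time, then regroup by session.

If jump times cluster by session, check tag clock offset and drift against your sync marks. Check time zero too: a sensor on a line-pulled target can register slack tightening before the echo changes. If the tag records target echoes, realign on where range turns from falling to rising, or its first abrupt slope change. If jumps still scatter within sessions, fit a change point per trial and report response probability, latency and step size. Run the same detector on no-movement periods, because aligning on detected jumps makes steps even from noise.

Check the audio at a few jumps too, since exactly doubled intervals suggest missed clicks. If control periods jump equally often, you may be seeing ordinary buzz transitions, so compare trials at matched target range.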